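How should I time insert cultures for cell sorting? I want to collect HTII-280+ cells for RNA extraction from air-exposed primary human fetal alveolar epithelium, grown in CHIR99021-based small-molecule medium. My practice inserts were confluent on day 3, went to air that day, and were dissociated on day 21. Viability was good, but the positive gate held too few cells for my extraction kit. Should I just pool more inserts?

Change the schedule before scaling up. In these cultures, type II cells mostly accumulate after confluence, and they do so better while covered with medium. Going to air on day 3 probably limited your yield. Keep both compartments filled through day 14, then give seven days of air in the same medium to mature the cells. You still sort on day 21. The size of the gain is uncertain, so run a few inserts on your old schedule alongside, and compare HTII-280+ cells recovered per insert before deciding how many to pool.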